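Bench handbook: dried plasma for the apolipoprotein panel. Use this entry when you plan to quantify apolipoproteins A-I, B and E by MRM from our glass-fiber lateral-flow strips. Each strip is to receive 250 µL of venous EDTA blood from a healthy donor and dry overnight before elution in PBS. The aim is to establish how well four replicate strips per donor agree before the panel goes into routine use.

1. Rule a line 5 mm beyond the red-cell edge, and exclude everything before it. That band looks like the rest of the plasma but gives nearly twice the protein per area of the next 15 mm.
2. Cut one 1.5 × 1.7 cm piece from the line to about 20 mm. Yield falls by a further quarter or so over this distance, so matching the size alone does not match the samples.
3. Elute in a fixed PBS volume, then measure total protein and the panel. You need both because replicate strips shift up or down across proteins together.
4. Multiply each response by (mean total protein across strips ÷ total protein for that strip). For targets that measure well in liquid plasma, the average CV falls by over half, to about the liquid figure. Still follow step 1, as this calculation has not been shown to make the first band interchangeable.
5. File the raw responses, because step 4 hides true donor differences in total protein.
6. Calculate each donor's CVs from the corrected responses, and pass targets that are below 20%.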